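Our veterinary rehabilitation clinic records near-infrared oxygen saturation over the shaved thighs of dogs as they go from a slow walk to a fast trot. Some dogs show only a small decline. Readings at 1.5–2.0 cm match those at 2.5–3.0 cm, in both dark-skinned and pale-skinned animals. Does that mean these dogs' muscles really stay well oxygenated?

Not necessarily. Multi-distance measurements largely cancel pigment, but millimetres of fat can blunt both pairs' declines alike, even in lean animals. Measure fat thickness at each dog's probe site and fit decline = a + b × thickness for each pair. A negative slope supports dilution, unless sex or fitness explains it, while a flat one in a few dogs is inconclusive. Compare total hemoglobin too, since a higher value at the longer spacing suggests layering. The evidence comes from limited human work, so dogs need their own check.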